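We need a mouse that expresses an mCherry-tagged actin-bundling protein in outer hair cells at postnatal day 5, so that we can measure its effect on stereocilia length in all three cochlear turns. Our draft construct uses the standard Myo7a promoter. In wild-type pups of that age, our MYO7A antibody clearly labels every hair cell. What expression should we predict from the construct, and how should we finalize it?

Begin with what produces each signal. An antibody recognizing several isoforms reports their sum:

Staining ∝ C + A,

where C is canonical MYO7A and A is all other MYO7A. The standard promoter comes from around the canonical first exon, so, approximately:

Transgene expression ∝ C.

A large sum does not require a large C. The canonical share is most of the total in inner hair cells, about half in apical outer hair cells, about a third in middle ones and close to nothing in basal ones. These shares are only a rough guide to promoter output. Expect strong mCherry in inner hair cells, with outer hair cell labeling that is weak apically, sporadic in the middle and essentially missing basally.

Because the endogenous isoform has this gradient too, and keeps it as the cochlea matures, insulators, generic introns and additional founders are unlikely to help. The design follows from this.

1. Specify the target as outer hair cells of every turn on day 5.
2. Map each candidate promoter fragment to its transcript, checking for alternative starts, and consult that fragment's own reporter pattern. A probably comes from a start roughly 10 kb downstream, but that is an inference and supplies no validated promoter.
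3. Replace the Myo7a promoter, which is the decisive change. Assemble CAG, a loxP-flanked stop, the fusion coding sequence and polyA, in that order. Once Cre removes the stop, output no longer depends on C.
4. Choose an early driver, such as Atoh1-Cre or Gfi1-Cre. Myo15-Cre begins around day 4, leaving little margin, and prestin drivers also start after birth.
5. Verify the cross on day 5, since these drivers are suggested from general practice. Image all three turns with identical settings. For inner and outer hair cells separately, calculate positive cells divided by total cells, and mCherry intensity divided by MYO6 intensity. MYO6 serves as the reference because it is stable along the cochlea.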